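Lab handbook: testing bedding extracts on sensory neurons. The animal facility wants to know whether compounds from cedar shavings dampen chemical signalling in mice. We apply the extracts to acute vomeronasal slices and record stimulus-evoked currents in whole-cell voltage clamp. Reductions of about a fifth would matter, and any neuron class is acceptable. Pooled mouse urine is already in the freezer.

1. Stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050) at −70 mV. Responders should give roughly 500 pA, whereas 1:100 urine gives a few picoamperes.
2. Screen apical neurons patiently, because about one in ten responds at best. The reward is that losing a fifth means 100 pA, while with urine it disappears into noise.
3. Confirm the amplitude in our mice first, because the supporting evidence is thin and comes from mutant animals.
4. Report 1 − I(extract)/I(vehicle) for each neuron, because control amplitudes differ widely between cells.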